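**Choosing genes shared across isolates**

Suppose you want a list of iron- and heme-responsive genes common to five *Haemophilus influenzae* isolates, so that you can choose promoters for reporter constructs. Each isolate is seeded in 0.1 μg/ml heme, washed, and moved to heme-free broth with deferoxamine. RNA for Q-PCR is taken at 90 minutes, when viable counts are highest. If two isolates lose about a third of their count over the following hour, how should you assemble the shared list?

**Likely problem.** In some strains, too little seed heme leaves RNA yields too erratic for Q-PCR even at the peak count, although the later decline can be modest. Intersecting the five lists as they stand could drop shared genes because two isolates were poorly measured.

**Check.** Grow three independent cultures of each declining isolate from the current seed and three from a 2 μg/ml heme seed. At each sampling time, measure RNA yield, spike-in recovery, and *hitA* normalized to *gyrA* against a replete control. Count every 30 minutes until at least 40 minutes after the final harvest. If spike-in recovery varies, fix the extraction or increase the input first.

**Remedy.** In sensitive strains, the 2 μg/ml seed preserves viability and gives consistent transcript data. Extra heme may shorten the list of responsive genes, so use the lowest level that all five tolerate. Mixing levels confounds strain with seed.

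If the original RNA is consistent and clearly regulated, build the list from it. Otherwise, repeat all five at one higher level before choosing promoters.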